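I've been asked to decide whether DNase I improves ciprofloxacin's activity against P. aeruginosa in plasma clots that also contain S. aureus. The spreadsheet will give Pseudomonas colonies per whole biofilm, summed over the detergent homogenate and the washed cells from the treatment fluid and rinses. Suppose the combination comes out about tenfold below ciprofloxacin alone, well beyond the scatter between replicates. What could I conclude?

My first thought is that DNase I raises S. aureus counts in these clots, probably by turning clusters that would each give one colony into many separate cells. If I were about to reject the enzyme over a flat or higher count, I would need an enzyme-only arm and evidence that the plated suspensions were equally dispersed.

But I would be interpreting a clear fall. Pseudomonas microcolonies break up too, yet separating living cells can only add colonies. It cannot account for losing nine tenths of them.

Could the missing bacteria just have floated out of the clot? The totals include the fluid and rinses, so those cells are counted, and washing keeps the drug in that fluid off the plates. The figures are also per whole biofilm, so a change in clot weight cannot distort them.

The ordinary comparison answers this question without further dispersal work. I'll compare the two arms directly and, given a drop like that, report that DNase I improves ciprofloxacin's effect against P. aeruginosa.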